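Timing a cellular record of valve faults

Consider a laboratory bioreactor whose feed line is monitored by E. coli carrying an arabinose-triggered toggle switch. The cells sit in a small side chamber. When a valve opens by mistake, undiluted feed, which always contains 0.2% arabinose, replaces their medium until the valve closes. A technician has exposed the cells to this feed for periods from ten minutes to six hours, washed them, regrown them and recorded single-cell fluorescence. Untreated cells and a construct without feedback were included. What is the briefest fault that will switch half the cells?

Read the answer directly from the existing time course, taking the shortest exposure that leaves at least half the cells on. Set the fluorescence threshold from the untreated sample, and confirm that the construct without feedback has gone dark after several doublings. If the neighbouring time points are far apart, add a few between the last failure and the first success.

A series at one concentration can mislead when the experimenter is free to choose the dose and wants the fastest response the circuit allows. An amount chosen for continuous induction may then be much too weak for short pulses, and dose and time must be varied together. Here, however, every fault delivers 0.2% arabinose, and the technician tested that very feed. Faster switching in a stronger solution would say nothing about which faults are caught, so additional concentrations are unnecessary.

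Quote the result as the detection limit in this feed, along with the switched fraction and the time since washing. Finally, confirm that the state lasts in the chamber for the interval between inspections.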